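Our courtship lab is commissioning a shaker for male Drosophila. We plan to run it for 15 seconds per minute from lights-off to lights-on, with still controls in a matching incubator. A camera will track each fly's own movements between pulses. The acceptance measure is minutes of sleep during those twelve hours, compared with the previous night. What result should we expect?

Passive jolts could be mistaken for waking, but you are tracking movement between pulses. Your schedule does resemble one that often disappoints, because a treatment's after-effects can depend on how long it lasts and when they are tested. Males shaken for one night court almost normally at dawn, perhaps through morning arousal, an untested idea. A window four hours later reduces courtship, and sixteen hours impairs it severely.

That trap requires a later performance to stand as evidence of sleep loss. You have no such test. You are measuring sleep itself while the shaker runs, and nothing at dawn can restore minutes already lost.

If the machine works, expect substantially less sleep than on the baseline night, with little change in controls. Run the twelve hours as planned, and subtract each male's shaken-night sleep from his baseline.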